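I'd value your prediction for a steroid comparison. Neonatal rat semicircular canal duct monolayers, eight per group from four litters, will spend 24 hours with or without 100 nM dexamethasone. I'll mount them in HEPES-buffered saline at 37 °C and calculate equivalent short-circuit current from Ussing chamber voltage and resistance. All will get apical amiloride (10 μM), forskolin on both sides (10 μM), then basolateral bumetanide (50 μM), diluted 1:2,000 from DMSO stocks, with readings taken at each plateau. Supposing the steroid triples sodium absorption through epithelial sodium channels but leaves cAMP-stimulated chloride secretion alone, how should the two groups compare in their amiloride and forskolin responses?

Ussing measurements were developed on frog skin, a tight epithelium with a readily measured voltage. Calculating equivalent current relies on the tissue's resistance standing well above that of the fluid and support, and on a roughly linear current–voltage relation. Canal duct epithelium normally maintains steep ion gradients between endolymph and perilymph and forms high-resistance monolayers, so it suits the method. Dexamethasone may lower resistance by adding sodium channels, but using the blank-corrected resistance at each plateau accounts for that.

The drug sequence also assumes that the two currents can be separated. Extra sodium entry could alter the driving force for chloride, but 10 μM amiloride blocks nearly all epithelial sodium channel current before forskolin arrives, leaving too little to distort the comparison much. Chloride secretion here is supported by basolateral Na-K-2Cl cotransport, which works in HEPES-buffered saline.

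DMSO could itself affect transport or leakiness, but each addition contributes only 0.05%, and each bath ends at about 0.1%. Appreciable effects generally need something nearer 1% or above. Both groups receive the same additions, so the solvent would need a large, steroid-specific action at a normally well-tolerated concentration to change your result, which is unlikely.

I would expect the amiloride-induced fall in equivalent current to be about three times as large with dexamethasone, starting from a higher baseline and reaching a similar plateau. Forskolin should then produce about the same absolute rise in both groups, and bumetanide should remove a similar amount, though not necessarily all of it. Measure the forskolin response in μA/cm² from the post-amiloride plateau, since expressing it as a percentage of the initial current would make the steroid group look falsely less responsive.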